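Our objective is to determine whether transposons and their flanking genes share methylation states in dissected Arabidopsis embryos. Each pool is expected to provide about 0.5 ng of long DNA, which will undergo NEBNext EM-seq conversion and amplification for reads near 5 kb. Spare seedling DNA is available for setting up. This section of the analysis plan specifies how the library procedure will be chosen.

Denaturation will be settled first, since accepting the default could cost library. With about 1–50 ng of long human cell-line DNA, roughly 67% formamide at 80 °C outyields the standard 20% at 85 °C. Our plant samples lie below that range, so we will compare the conditions in triplicate.

Seedling DNA will receive a length-matched unmethylated spike-in before adapter ligation and be divided after oxidation into portions equivalent to one embryo pool. In one arm, 6.6 µL of cleaned DNA plus 13.4 µL of formamide will be held at 80 °C for 10 minutes. The other arm will be denatured conventionally. Both will be chilled immediately and taken directly into 100 µL APOBEC reactions, followed by identical cleanups and equal, non-saturating PCR cycles.

The comparison will measure any benefit without explaining it. If both arms do badly, we will examine DNA integrity, bead recovery and enzyme activity. We will adopt 67% formamide if it produces more long library and sequencing shows almost complete spike-in conversion. Otherwise, we will retain the standard condition provided it performs well.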